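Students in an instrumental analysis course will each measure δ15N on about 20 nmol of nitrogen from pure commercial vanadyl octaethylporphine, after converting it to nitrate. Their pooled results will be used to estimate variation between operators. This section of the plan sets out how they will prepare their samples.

Digest the pigment directly in 0.05 M K2S2O8 and 0.5 M NaOH, with no UV step. Nearly all its nitrogen becomes nitrate this way, so the traditional 6 h irradiation would needlessly lengthen the class and raise the solvent blank. Students will dry samples and blanks under high-purity N2, add reagent, and autoclave, initially for 55 min at 120°C. Any follow-up project on extracts or different pigments will include UV until irradiated and unirradiated halves agree in corrected yield and δ15N. The class estimate will use unirradiated digests only.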